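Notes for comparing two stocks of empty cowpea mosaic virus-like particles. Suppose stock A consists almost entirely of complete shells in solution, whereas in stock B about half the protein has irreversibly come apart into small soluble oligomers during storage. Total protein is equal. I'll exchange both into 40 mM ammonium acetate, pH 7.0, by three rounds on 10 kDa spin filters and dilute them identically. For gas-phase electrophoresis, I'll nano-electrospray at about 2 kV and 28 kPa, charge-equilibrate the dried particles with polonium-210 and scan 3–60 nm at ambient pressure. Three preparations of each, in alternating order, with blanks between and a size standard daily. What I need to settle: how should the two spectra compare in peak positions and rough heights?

Gas-phase electrophoresis counts singly charged particles by dry diameter, so peak heights reflect particle number and charging probability. An intact shell contains 60 copies each of the large and small coat proteins, totalling roughly 4 MDa.

Electrospray could conceivably rupture shells, but it would have to break a substantial fraction to make A resemble B. This capsid is robust, and nano-electrospray from neutral ammonium acetate with prompt charge reduction at ambient pressure is gentle, so that is unlikely. Loss of fragments during exchange should also be modest, since even the small subunit, about 24 kDa, exceeds the filter cutoff.

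Counting matters more. Each dismantled shell yields 12 pentamers or 60 large-small pairs. These acquire a single charge roughly two to five times less often than shells and suffer greater diffusion losses, which usually only partly offsets their numbers.

Stock A should therefore show one dominant peak at roughly 25–28 nm, with little smaller material. Stock B should show that peak at the same position and about half the height, plus peaks at roughly 7–12 nm, depending on oligomer size. In raw counts, those peaks together will probably exceed B's shell peak several-fold, despite holding equal protein mass. The intact fraction is best estimated from the ratio of shell peak areas between stocks.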